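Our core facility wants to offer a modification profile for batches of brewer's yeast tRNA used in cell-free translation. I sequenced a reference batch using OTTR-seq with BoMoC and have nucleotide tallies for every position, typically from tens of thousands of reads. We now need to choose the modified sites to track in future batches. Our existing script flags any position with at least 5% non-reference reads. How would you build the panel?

Give the script separate limits for different reference bases before you fix the panel. In archaeal tRNA sequenced with this chemistry, G and C have higher background than A and U, often beyond 5%. If yours behave similarly, you would be monitoring enzyme errors as though they reflected batch quality.

Begin with mature reads only, and divide the non-reference tally k by the depth n at each position. Find the 75th percentile of these rates separately for A, C, G and U. Using the appropriate percentile as t, compute p = BetaCDF(t; k + 1, n − k + 1), and correct by Benjamini–Hochberg.

Admit a site to the high-confidence panel only if adjusted p is below 0.05 and **its rate exceeds 10% for G or C, or 5% for A or U**. With so many reads, an unmodified site that is slightly noisier than its peers becomes significant, and resequencing reproduces the error. Put significant sites that miss the rate limit on a moderate-confidence watch list.

Those limits were chosen empirically in archaea, without an independent error estimate, so recalibrate them using the established yeast maps. For each base, plot known modified positions and other positions on a logarithmic rate axis. Increase the limit if much of the background lies above it, and make sure m²₂G26 and m¹G37 are recovered.

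Use the same maps to recognize and remove recurring shadows near strong modifications and within short repeats. Being next to a strong site is not enough to disqualify a call. For borderline cases, compare the mix of substituted bases with that of the known modification in a related yeast.

Finally, tell customers that rates rarely establish chemical identity, and that the profile is largely blind to dihydrouridine, pseudouridine and ribose methylation.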